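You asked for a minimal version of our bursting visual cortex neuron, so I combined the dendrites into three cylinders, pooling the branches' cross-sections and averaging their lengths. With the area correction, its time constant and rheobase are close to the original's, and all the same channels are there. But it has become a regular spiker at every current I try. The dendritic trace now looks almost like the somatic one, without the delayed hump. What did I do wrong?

Most likely collapsing shortened the dendrites, coupling them too tightly to the soma. Bursting needs a delayed dendritic spike to send current back, and matching area, time constant and rheobase doesn't preserve that delay.

1. Check the lengths. Pooling cross-sections and averaging lengths suits parallel branches, but consecutive sections must add in length. Restore the distance to the tuft with a long, thin cylinder next to the soma, carrying the apical trunk's channels, then redo the area correction.
2. Check segmentation, since one compartment per cylinder blurs propagation. Keep segments below a tenth of the 100 Hz length constant.
3. Check that any calcium hot zone remains distal and undiluted, with channel densities area-corrected too.

The quickest test is to raise apical axial resistivity two-, five- and tenfold. If the hump and bursts return, it's coupling. Back at your original resistivity, tune the added length against the full model's attenuation and every firing mode, since too much length also removes bursts. If no length works, keep the apical trunk intact and collapse only the side branches.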